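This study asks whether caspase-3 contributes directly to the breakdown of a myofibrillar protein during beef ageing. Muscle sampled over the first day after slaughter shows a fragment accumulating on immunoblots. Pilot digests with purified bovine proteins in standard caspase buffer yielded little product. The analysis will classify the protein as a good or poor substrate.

Classification will wait for a pH series, because post-mortem muscle acidifies and neutral buffer may misrepresent it. Caspase-8 illustrates the risk: its weak cutting of gasdermin E at Asp270, the caspase-3 site, improves at pH 6.5, apparently making caspase-3 dispensable in acidified cells. That lightly supported precedent may not transfer.

We will run matched digests at pH 7.4, 7.0 and 6.5, extending down to the lowest value measured in our muscle. Enzyme-free and inhibitor controls will expose contaminating proteases. Fractions cleaved will be compared on one gel, and each verdict will specify its pH.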